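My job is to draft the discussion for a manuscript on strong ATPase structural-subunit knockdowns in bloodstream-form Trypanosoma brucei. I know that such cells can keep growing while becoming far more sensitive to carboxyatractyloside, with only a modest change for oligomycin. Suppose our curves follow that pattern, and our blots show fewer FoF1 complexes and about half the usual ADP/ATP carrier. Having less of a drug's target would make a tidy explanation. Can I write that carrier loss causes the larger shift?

No, that would claim more than I know. I can say outright that strong Tb1 or OSCP knockdown leaves growth intact while lowering the carboxyatractyloside IC50 at least tenfold and the oligomycin IC50 about twofold. I can also report the loss of complexes from native blots, and the halving of the carrier.

The carrier brings in the ATP that the enzyme hydrolyzes to maintain membrane potential. A thin reserve of capacity is the likely reason the cells tolerate both drugs less well. But the two proteins decline together, which leaves me unable to assign the extra carboxyatractyloside sensitivity to one or the other.

A useful check would be to knock down the carrier alone by roughly half and compare both drugs against an OSCP knockdown. A large shift there would show that carrier loss can be enough.

For this draft I will write, "Carboxyatractyloside reveals the defect more clearly than oligomycin, a difference that may stem from reduced carrier abundance or from the scarcity of FoF1 complexes." Our claim of ATPase loss will rest on the native blots.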